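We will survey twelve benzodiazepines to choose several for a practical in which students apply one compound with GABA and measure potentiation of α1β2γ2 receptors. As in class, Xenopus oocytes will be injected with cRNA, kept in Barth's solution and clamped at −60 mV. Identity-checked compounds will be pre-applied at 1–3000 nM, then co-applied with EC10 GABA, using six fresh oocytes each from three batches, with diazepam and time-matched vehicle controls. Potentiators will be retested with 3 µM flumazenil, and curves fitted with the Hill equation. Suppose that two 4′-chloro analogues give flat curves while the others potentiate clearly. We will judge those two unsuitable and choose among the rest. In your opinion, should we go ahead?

Let's first ask whether a useful compound could look flat here. Classical benzodiazepines act at roughly 1–100 nM, so 3000 nM exceeds a typical half-maximal concentration at least thirtyfold. At EC10 GABA, doubling or tripling the current takes us to only 20–30% of maximum, leaving ample headroom. Poor γ2 incorporation could hide potentiation, but diazepam and the other ten compounds show that the receptors are sensitive.

Could the two analogues be lost on the way to the oocyte? Chlorine makes them more lipophilic, but 3 µM is only about 1 µg/mL, so precipitation is unlikely. Even if tubing and yolk took up 90%, we would have 300 nM left, enough to reveal a potent modulator. Weak activity is also chemically plausible, because the classical benzodiazepine site tolerates para substitution on the pendant phenyl ring poorly.

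Flumazenil at 3 µM is roughly a thousand times its binding constant. A very potent compound at the top dose could still compete with it, but we should see clear block through the middle of the curve, and this has no bearing on the two flat results.

Finally, the analogues might bind silently, act at higher concentrations or prefer another target, such as the translocator protein. That would matter if we were declaring them pharmacologically inert. We are only asking whether students will see potentiation, and we are testing that with the same receptor and preparation they will use.

I would go ahead as planned, setting those two aside and choosing among the rest. I am confident that the risk of discarding a good teaching compound is small.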